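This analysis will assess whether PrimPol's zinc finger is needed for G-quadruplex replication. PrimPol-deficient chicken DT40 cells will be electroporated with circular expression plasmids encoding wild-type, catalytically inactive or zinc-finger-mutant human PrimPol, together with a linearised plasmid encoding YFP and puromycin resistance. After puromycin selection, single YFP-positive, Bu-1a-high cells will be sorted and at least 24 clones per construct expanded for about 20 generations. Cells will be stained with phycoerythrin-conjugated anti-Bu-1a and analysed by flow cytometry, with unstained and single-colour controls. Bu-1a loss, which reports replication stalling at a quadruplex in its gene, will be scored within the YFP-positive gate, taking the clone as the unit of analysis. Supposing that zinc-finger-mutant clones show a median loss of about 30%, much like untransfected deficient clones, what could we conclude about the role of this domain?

This result alone would not show that the zinc finger is needed, because the clones may not contain the mutant protein at all.

YFP and puromycin resistance are carried on a separate plasmid from PrimPol, so selection and gating establish only that the marker has been retained. The linearised marker integrates more readily than the circular PrimPol plasmid, which is under no selection. Some clones may integrate both, but unintegrated copies will be diluted out early in 20 generations, and a circle that does integrate may break within the gene. Many YFP-positive clones could thus remain PrimPol-deficient, giving a median loss of about 30% even if the mutant were fully functional.

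The wild-type arm will be read first. If it also shows high loss, the complementation has failed and neither mutant can be interpreted. If most wild-type clones are rescued, a zinc-finger requirement becomes more plausible, although the mutant could still be absent or unstable.

We will therefore immunoblot clones at the start and end of expansion and compare only those with similar levels of full-length PrimPol. If few qualify, we will repeat the experiment with YFP-PrimPol fusions on the linearised, selectable plasmid. Loss of about 30% in verified mutant clones, alongside low loss in wild-type clones, would then support a requirement for the zinc finger in replicating this quadruplex.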